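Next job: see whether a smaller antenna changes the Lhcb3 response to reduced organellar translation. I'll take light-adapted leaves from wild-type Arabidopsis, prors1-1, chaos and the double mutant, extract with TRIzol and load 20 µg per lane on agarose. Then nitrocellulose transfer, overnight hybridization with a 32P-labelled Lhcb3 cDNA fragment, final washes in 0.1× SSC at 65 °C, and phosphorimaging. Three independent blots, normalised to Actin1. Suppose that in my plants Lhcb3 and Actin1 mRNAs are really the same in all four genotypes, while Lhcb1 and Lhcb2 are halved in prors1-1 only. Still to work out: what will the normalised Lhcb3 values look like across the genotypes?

What could make an unchanged transcript look changed here? My main suspect is the probe, because Lhcb1 and Lhcb2 are abundant relatives of Lhcb3 and run at nearly the same size. If they supplied 40% of the band, halving them would produce a false 20% drop in prors1-1.

The wash decides whether that happens. At about 20 mM sodium, a perfectly matched hybrid of a few hundred bases melts at roughly 73–80 °C. Lhcb3 differs from those relatives at roughly a quarter to a third of coding positions, and each percent of mismatch costs about a degree. Those hybrids should therefore melt well below 65 °C. They may form overnight, but 0.1× SSC should strip them, leaving too little to matter even allowing for their abundance.

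Could the handling treat the genotypes differently? TRIzol removes pigments and protein, so pale leaves should extract much like green ones. The mutants might contain less plastid rRNA, which would put more mRNA into 20 µg, but that raises Lhcb3 and Actin1 together and cancels. With a denaturing gel and RNA properly fixed to the nitrocellulose, transfer and washing losses should be similar across lanes. The 32P label doesn't alter pairing, and phosphorimaging has enough linear range for both bands.

I expect flat normalised Lhcb3 values, about 1.0 relative to wild type in prors1-1, chaos and the double mutant, within ordinary blot scatter. The halving of Lhcb1 and Lhcb2 should not show up as a dip in prors1-1.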